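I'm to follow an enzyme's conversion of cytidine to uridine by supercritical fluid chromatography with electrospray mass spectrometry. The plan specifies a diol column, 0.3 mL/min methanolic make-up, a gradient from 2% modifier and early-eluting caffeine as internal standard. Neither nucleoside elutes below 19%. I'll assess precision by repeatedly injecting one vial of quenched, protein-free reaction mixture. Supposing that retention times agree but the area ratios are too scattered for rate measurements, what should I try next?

Most people would suspect uneven pipetting of the standard, but every injection comes from the same vial. More interesting is that the reference and the analytes reach the detector in very different environments. If something acts on the reference alone, normalising writes it into all my numbers. I remember that supplying cells with a scarce transfer RNA can lift the supposedly inert reporter used for normalisation, so that the gene under study appears to respond less than it does.

Caffeine is my supposedly inert reporter, though I'd expect jitter from it instead of a steady lift. It comes off while the eluent is nearly all CO2, where areas can be unreliable even with make-up, probably because the spray pulses. Matching retention times say nothing about that. Each low caffeine area would look like a burst of product, and I could lose real rate differences in the noise.

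I'd inspect the raw areas, expecting the scatter to be concentrated in caffeine. Then I'd move the start to about 15%, a few points below the first nucleoside after allowing for gradient delay. The gain isn't guaranteed, so I'd make six injections each from 15% and 2%, comparing areas and ratios and checking that the nucleosides remain resolved. Caffeine may no longer clear the solvent front. In that case I'd stay at 15% and use isotope-labelled uridine as the standard.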